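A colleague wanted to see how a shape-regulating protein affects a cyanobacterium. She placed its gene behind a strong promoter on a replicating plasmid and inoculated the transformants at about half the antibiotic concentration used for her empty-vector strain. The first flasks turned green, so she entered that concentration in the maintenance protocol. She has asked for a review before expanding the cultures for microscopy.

Green first flasks arise whenever cells can divide for a while, including under conditions that will kill the line a few transfers later. With a dosage-sensitive protein, initial growth can exaggerate the sustainable antibiotic level by about four times. The suspected cause, still unproven, is that selection favors extra plasmid copies and therefore lethal expression. Halving the dose may be far too little, since the workable level can be near a tenth of the control's.

The protocol should therefore wait. Calling the empty-vector dose C, she should start a culture at C/15 now, typically a few µg/ml for kanamycin, and run twofold steps from C to C/32. Each needs several subcultures, with a sample centrifuged every time. A blue or pink supernatant shows lysis and disqualifies that dose.

She should adopt a concentration that supports continued growth and keeps the plasmid. If plasmid-free cells tested in parallel also grow there, she needs early passages and regular plasmid verification. Imaging should follow an immunoblot confirming overexpression, with the control grown at the same concentration.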